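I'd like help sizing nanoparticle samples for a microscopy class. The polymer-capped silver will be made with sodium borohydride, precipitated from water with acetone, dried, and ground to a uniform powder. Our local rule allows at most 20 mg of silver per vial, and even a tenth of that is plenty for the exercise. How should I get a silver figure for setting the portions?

Unrepresentative sampling is the first thing people raise, but your uniform powder settles that. The easy method, burning off the polymer and weighing what remains, assigns an entire mass to one component, and any other survivor pushes the figure up. That may well happen here. Acetone can bring down sodium borate from the spent reductant, and it stays in the pan, so the residue is an upper bound on silver.

This does harm when someone must deliver an exact dose. You only have to stay below a limit, with ample room underneath, and any borate moves your vials further onto the permitted side.

Go ahead with routine thermogravimetry in air to a flat plateau. Divide 20 mg by the residue fraction and round down. With a residue of 0.90, for example, 22 mg of powder per vial meets the rule.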